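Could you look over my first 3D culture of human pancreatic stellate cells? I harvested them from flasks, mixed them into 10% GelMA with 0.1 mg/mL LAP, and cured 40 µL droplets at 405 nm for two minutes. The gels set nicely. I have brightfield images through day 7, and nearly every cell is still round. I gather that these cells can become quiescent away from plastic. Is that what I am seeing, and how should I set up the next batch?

Round cells in these images may be dying, because LAP plus 405 nm light can kill stellate cells even at supposedly gentle doses, probably through radicals. Run a live/dead stain before calling them quiescent.

Next time, give the flasks medium containing 5 mM N-acetylcysteine, from a pH 7 stock, for two hours at 37 °C. Wash three times with PBS, since antioxidant left outside the cells can hinder gelation. Then harvest, embed and cure promptly, alongside untreated controls. Expect improved but incomplete survival, with star-shaped, connected cells within a week.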